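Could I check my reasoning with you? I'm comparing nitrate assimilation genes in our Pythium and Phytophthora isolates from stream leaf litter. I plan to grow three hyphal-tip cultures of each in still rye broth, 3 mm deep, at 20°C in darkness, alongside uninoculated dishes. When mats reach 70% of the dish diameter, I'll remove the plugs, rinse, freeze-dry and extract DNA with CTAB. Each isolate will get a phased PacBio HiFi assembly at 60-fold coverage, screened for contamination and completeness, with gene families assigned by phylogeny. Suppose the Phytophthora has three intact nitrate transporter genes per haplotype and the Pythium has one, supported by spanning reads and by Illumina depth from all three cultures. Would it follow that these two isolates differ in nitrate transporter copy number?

The inference depends on whether assembled copies correspond to real loci, and oomycetes offer a few ways for that to go wrong. Phasing usually assumes a diploid with one nuclear genotype, whereas these organisms have coenocytic hyphae, and stream isolates can be hybrid, polyploid or aneuploid. Even a hyphal tip can carry more than one kind of nucleus.

Could alleles therefore be masquerading as three Phytophthora genes, or could several Pythium copies have collapsed into one? Your evidence addresses both possibilities. Spanning reads place copies together on one molecule or anchor them in distinct flanking sequence. Falsely separated alleles would show reduced depth, while collapsed copies would show excess depth. Agreement across three cultures also makes a variant arising in one subculture unlikely. Ploidy could change the total per nucleus, but you are expressing the count per haplotype.

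Bacteria from leaf litter can accompany the mycelium and carry their own nitrate transporters, and uninoculated dishes would not reveal them. However, contamination screening, oomycete flanking sequence and phylogenetic placement should. The phylogeny also guards against counting related transporters from another family. Missing Pythium genes remain conceivable, but losing two loci from every haplotype is improbable in a 60-fold HiFi assembly that passes completeness checks.

The growth conditions matter little here. Rye broth may repress nitrate assimilation, and still mats may differ in oxygen supply or physiological age, but those factors chiefly affect expression rather than gene content. Wall polysaccharides or DNA shearing could compromise the libraries, although that would be evident in yield and read length before you counted anything.

Yes, on that evidence I would conclude with high confidence that these two isolates differ in nitrate transporter copy number per haplotype, and I would go ahead as planned. The remaining risk of an assembly or culture artefact is small, and your wording properly confines the claim to gene number in these isolates, without implying faster uptake or a difference between the genera.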